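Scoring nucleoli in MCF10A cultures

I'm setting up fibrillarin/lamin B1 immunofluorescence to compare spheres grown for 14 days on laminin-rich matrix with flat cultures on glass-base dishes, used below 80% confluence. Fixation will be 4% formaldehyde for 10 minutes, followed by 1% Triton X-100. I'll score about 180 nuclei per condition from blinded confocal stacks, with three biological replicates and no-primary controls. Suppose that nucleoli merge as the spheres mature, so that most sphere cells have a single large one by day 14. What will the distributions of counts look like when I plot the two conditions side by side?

Following a nucleolus from the living cell to your tally, the first place it could be lost is fixation and staining. Formaldehyde crosses a small acinus quickly, and crosslinked fibrillarin should stay put through 1% Triton. Antibodies penetrate matrix and spheres more slowly, so deep nuclei could be dim and small nucleoli missed. To manufacture a single-nucleolus majority, though, this would have to hide all but one nucleolus in most cells. That is unlikely with an abundant antigen and adequate incubation, and weak lamin B1 rims would flag poorly stained regions.

Next, the stain becomes objects in a stack. Fibrillarin marks the dense fibrillar component, so one large nucleolus can look like a cluster of puncta, while two lying above one another can blur together in a rounded nucleus. Nucleoli are generally a micrometre or more across, so counting each contiguous cluster as one through the whole lamin-bounded volume should leave only occasional errors of one count. Projections would be less reliable.

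The last step is which cells enter the tally. Mitotic cells have dismantled their nucleoli, and dying luminal cells may have fragmented ones, so both drop out when you score intact interphase nuclei. Flat cultures also include early G1 cells with several small nucleoli, but those are a real part of a proliferating population and mainly extend its upper tail.

You should therefore see two clearly shifted, partly overlapping distributions. The spheres will peak sharply at one, with more than half of the nuclei there, a smaller bar at two and a short tail beyond. The flat cultures should be broader, probably peaking at roughly two to four, with few single-nucleolus cells and a tail to five or more. Plot the percentage of nuclei at each integer count. The shift will fit merging, although endpoint counts alone cannot distinguish fusion from other routes to fewer nucleoli.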